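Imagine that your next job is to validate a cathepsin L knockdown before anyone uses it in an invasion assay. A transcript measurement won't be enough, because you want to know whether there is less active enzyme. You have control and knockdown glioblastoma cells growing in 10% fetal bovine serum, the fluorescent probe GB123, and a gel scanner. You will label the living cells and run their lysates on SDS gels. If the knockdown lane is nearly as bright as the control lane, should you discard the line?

Look at which bands are bright before you decide. Besides cathepsins B and L, these cells give you a strong band around 66 kDa, apparently albumin from the serum. You get it even with GB125, which has no warhead, so it isn't reporting activity. Lump everything together and you can hide a good knockdown.

So run GB125 beside GB123 for both lines, disregard whatever is strong with both, and measure cathepsin L alone. It runs well below that band, and pretreating with a cathepsin inhibitor removes its labeling. Better still for this question, use the quenched probe GB119, which mainly labels cathepsin L.

Is that sure to work? You can rely on the inactive analog to expose the background, and on GB119 to make that band weak. You won't get rid of it entirely, so you still read individual bands. Extra washes and serum-free labeling aren't established cures. Choose GB119 here, and keep or discard the line according to how far its cathepsin L signal falls relative to the control.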